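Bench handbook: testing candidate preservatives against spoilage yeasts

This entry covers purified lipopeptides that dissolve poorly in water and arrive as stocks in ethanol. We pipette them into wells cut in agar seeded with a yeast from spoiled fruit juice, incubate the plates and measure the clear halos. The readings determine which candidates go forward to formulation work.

A halo forms where enough compound diffuses outward to stop growth. Heavier loading should therefore widen it until solubility sets a ceiling, yet a hydrophobic peptide can lose its halo entirely at high doses. The evidence is limited and bacterial, so check each yeast directly.

1. Load 0.05, 0.5, 5, 50 and 100 µg, because one heavy dose could overshoot the active range.
2. Use equal volumes, record concentrations and include an ethanol control, because solvent can also inhibit growth.
3. Fill in twofold steps around the best dose and toward both cutoffs, because activity can disappear within a tenfold gap.
4. Leave room for the widest pilot halo plus a margin, since middle doses may clear most.
5. Rerun blank heavy loadings next to an active dilution from the same tube. A halo there shows that stock and lawn both work.
6. Graph all readings and report the lowest active, best and highest active doses. Never fit a plateau across a decline, since it would predict inhibition where there is none.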